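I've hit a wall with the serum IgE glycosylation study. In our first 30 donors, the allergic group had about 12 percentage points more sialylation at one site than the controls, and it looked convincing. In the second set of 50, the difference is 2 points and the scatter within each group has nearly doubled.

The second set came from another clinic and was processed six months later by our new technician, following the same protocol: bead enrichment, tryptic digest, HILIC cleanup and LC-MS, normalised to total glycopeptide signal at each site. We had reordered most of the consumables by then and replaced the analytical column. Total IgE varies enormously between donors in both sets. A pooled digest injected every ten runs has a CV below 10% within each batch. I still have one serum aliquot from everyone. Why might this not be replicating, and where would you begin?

I suspect sample preparation, which your pooled digest doesn't test. In order, consider:

1. Changed handling or HILIC lots may alter sialylated glycopeptide recovery. Standardise loading and acetonitrile percentage, and avoid warm acid, which strips sialic acids.
2. The first result may be inflated, especially if you screened many sites.
3. Low IgE makes weak glycoforms disappear, skewing percentages. Set a minimum signal.
4. The clinics may differ in diagnosis, treatment or serum handling, so compare records.

Begin by plotting existing sialylation against IgE signal and preparation date, by group. Then have both technicians process spare pooled serum.

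Only then thaw five allergic and five control samples per clinic, and process them together, blinded and randomised. Convergence implicates processing, while unchanged values point to the cohorts and probably a smaller effect.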